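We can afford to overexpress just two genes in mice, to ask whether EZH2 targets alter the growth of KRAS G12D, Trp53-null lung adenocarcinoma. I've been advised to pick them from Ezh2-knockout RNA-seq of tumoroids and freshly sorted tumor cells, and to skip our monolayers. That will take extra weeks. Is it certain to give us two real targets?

No, it can't guarantee two, since you should expect only a handful of shared hits before validation. It is still the right choice. Tumoroids match these tumors better: Ezh2 loss turns Hox on in monolayers and leaves it off in tumoroids and tumors. Foxp2 climbs in all three, making it your positive control.

Compare knockout with wild type within tumoroids and within sorted cells, and retain shared increases that lose at least half their H3K27me3. Spend your mice on Foxp2 and the best other candidate that restored, active EZH2 represses again.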